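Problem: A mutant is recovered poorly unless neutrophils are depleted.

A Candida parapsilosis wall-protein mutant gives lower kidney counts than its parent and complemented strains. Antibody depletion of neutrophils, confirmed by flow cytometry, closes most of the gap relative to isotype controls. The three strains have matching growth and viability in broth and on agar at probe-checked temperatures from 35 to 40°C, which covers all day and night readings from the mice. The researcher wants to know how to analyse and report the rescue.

Rescue can mislead when a mutant fails near the mouse's nightly peak of almost 38°C and a treatment cools the animal, as cyclophosphamide can by about a degree. Here the mutant grows and survives like its parent at every temperature the animals reached. There is no heat defect for cooling to relieve, so proceed with the standard analysis.

Convert each kidney count to log10. Within the isotype group, subtract the mutant mean from the parent mean, and do the same within the depleted group. Fit a model containing strain, treatment and their interaction. The interaction estimates how much depletion changes the mutant's deficit, and should be reported with its confidence interval. Plot individual animals and show the complemented strain alongside, since it ties the phenotype to the deleted gene.

If the deficit is clearly smaller after depletion, conclude that neutrophils contribute to the mutant's poor persistence. Any remaining gap could reflect surviving neutrophils, other defences or another fitness cost. A warmed group of mice is not needed.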